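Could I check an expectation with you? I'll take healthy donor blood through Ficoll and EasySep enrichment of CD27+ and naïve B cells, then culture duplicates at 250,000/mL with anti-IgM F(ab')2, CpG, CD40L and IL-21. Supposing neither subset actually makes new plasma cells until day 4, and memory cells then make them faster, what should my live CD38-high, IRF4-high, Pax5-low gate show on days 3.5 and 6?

You should see a nearly empty gate in both subsets on day 3.5, then a clear population on day 6 that is larger in the CD27+ cultures than in the naïve ones.

The early sample falls before your assumed onset, so the cells should be enlarging and dividing without yet having the full phenotype. Activation can raise CD38 and bring IRF4 to intermediate levels, but requiring high levels of both together with low Pax5 should exclude those cells.

I do wonder about plasmablasts already in the blood, since they are CD27-high and could come through with your memory cells. Could there be enough to fill the early gate? In a healthy donor they are roughly a percent or so of B cells, perhaps a few percent of the CD27+ fraction. They also survive poorly in culture without stromal support, and the stimulated B cells will be multiplying around them. You would need an unusually large starting population, such as one just after vaccination or infection, to get much more than a trace by day 3.5. Any survivors would be diluted further by day 6, so they don't change my expectation.

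By then, both subsets will have had about two days to differentiate, and the faster memory cells should be well ahead. The exact percentages will depend on the donor, but I would expect that order to hold.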